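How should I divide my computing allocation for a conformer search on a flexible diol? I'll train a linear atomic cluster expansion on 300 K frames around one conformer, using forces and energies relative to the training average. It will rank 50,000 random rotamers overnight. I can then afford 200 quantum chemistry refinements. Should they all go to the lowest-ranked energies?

Best answer: Your ranking depends on a value that is assigned rather than checked. When such a value is wrong, a fit bends its other parameters and may still look excellent. A voltage dye calibrated with exaggerated sodium and chloride permeabilities, for instance, gives a tidy curve but appears too sensitive.

Here the training average becomes the energy of separated atoms, leaving the interactions no binding well to describe. That probably accounts for the false drops that such models can show along unsampled torsions. Selecting the lowest energies would favour those very errors, spending your refinements on barriers while real conformers go unexamined.

Spend a little of the allocation on isolated atoms first. Compute each element in its ground spin state with the training settings, and fix the one-body terms to those energies. Don't recentre or fit an intercept, even for a slightly better test score. Then calculate a few torsion scans beyond the training range, and commit the remainder to the lowest energies only once the model follows them.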